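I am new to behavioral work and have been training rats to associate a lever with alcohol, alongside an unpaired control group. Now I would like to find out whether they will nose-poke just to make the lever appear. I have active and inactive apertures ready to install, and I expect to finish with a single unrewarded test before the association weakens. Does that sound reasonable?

Allow about four daily tests, because the first can miss reinforcement by an alcohol cue. Preference may show on only some later days, and only in sign-trackers, the rats that engage the lever during training. Compare active-minus-inactive pokes between groups across days, and sign-trackers against other paired rats, using planned, corrected comparisons.

Exploring new apertures has not been shown to cause the delay, and briefly habituating rats may not prevent it. Check your own time course, since this pattern comes from one laboratory. Others commonly get food-cue effects in a single session without mentioning habituation.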